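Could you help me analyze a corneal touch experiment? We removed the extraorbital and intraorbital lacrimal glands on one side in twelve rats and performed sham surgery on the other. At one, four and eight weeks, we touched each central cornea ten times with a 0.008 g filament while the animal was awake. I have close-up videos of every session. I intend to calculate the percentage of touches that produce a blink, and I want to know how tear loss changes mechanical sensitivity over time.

Each touch gives a rat two occasions to blink: while the filament presses and just after it lifts. A week after excision, an eye can blink less than sham during pressure yet often blink on release. Counting any blink can therefore make a reduced response look like hypersensitivity, so score the two phases separately.

1. Hide the group labels and use pilot clips to fix a release window short enough that spontaneous blinks rarely fall inside it. Half a second is an untested starting point.
2. Check that the tip and lids are visible and that the intended hold was consistent, for example one second.
3. Mark the frames where the tip meets and leaves the cornea. A fixed window from contact will mix the phases whenever contact time varies.
4. Record a pressure blink when closure begins between those frames, even if it dislodges the filament. Record a release blink when a new closure begins within the release window.
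5. Label each application pressure only, release only, both or neither.
6. For each eye with N valid applications, calculate sensitivity as 100 × (pressure only + both) / N. This is your primary outcome. Calculate the release-only score as 100 × release only / N, and add the two for the combined score.
7. Report all three at every visit, comparing each operated eye with its sham partner.

Confirm that sham eyes respond to roughly half the presses, leaving room for change either way. Dry eyes blink more spontaneously, so also score equally long unstimulated windows.

If sensitivity falls while the combined score rises, report reduced pressure responses with increased release blinking. Compare with epithelial nerve density if possible, although that link is only correlational. Spontaneous blinking and capsaicin responses cannot validate the score, since both can rise while it falls. Evidence for the reversal is thin, so let your own videos show whether it occurs. The cause of release blinks is unknown, so call them neither pain nor artifact.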